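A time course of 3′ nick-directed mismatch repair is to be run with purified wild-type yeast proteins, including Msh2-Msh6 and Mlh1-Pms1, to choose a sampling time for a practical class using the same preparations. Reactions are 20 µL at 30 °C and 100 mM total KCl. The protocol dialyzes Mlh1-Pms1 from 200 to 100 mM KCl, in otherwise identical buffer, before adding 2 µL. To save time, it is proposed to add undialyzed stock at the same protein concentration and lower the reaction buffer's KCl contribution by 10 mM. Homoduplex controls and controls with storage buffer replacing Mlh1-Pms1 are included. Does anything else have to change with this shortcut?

Adding 2 µL to a 20 µL reaction dilutes the stock tenfold. Dialyzed Mlh1-Pms1 at 100 mM KCl therefore contributes 10 mM, and undialyzed stock at 200 mM contributes 20 mM. Taking 10 mM out of the reaction buffer's final contribution cancels the difference exactly. Mismatch repair is sensitive to salt, but the assembled reaction still contains 100 mM KCl.

Dialysis can also remove glycerol, chelators or other additives that affect a reaction. Here the two buffers are otherwise identical, so those components arrive in the same amounts either way. The protein concentration and added volume also match, leaving the ratios of Mlh1-Pms1 to Msh2-Msh6 and DNA unchanged. Skipping dialysis might preserve a little more activity by reducing handling, but the time course measures the activity of the preparation as used, and the class will use that same preparation.

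The added droplet does briefly contain twice the final salt concentration. In so small a volume, ordinary mixing removes that difference within seconds, whereas repair accumulates over minutes to tens of minutes. Salt-dependent binding should also readjust quickly on that scale. Before the addition, the other components sit in 18 µL at about 89 mM KCl instead of 100 mM, a modest and temporary difference that is unlikely to harm them. Mlh1-Pms1 itself ends up at the same salt concentration by either route, so there is little reason to expect new precipitation.

The controls remain matched as well. Replacing the undialyzed protein with 2 µL of its 200 mM storage buffer supplies the same 20 mM KCl, so those tubes reach 100 mM with the adjusted reaction buffer. The homoduplex reactions receive the same protein stock as the mismatched ones and still report mismatch-independent background.

Nothing else has to change. Use the undialyzed stock with the proposed 10 mM reduction, run the time course, and choose the class sampling time from it.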